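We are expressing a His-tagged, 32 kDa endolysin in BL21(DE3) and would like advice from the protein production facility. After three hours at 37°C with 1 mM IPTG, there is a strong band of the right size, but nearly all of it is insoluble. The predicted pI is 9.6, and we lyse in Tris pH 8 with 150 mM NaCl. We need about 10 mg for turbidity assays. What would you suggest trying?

We would first lower the induction temperature, since fast expression at 37°C is the likeliest reason it aggregates. Grow to OD600 0.6, cool to 16 to 18°C, add 0.1 to 0.2 mM IPTG and leave for 16 to 20 hours.

Change the lysis buffer too. Basic endolysins can stick to DNA and cell debris, so even folded protein may pellet at 150 mM salt. Try 50 mM HEPES pH 7.5, 500 mM NaCl, 10% glycerol and 20 mM imidazole, with 0.5 mM TCEP if it has cysteines. Sonicate on ice and leave out lysozyme, as carryover can confound turbidity assays.

To tell these causes apart, resuspend some existing insoluble pellet in buffer with 1 M NaCl for 30 minutes, spin and run a gel. Protein in the supernatant means salt may be enough, whereas a band staying in the pellet suggests inclusion bodies. If the pellet contains most host proteins too, lysis was incomplete and needs more sonication.

Next, compare 50 mL cultures at 18 and 25°C, checking total, soluble and nickel-bound fractions. Even a modest soluble band will do, since 3 mg per litre gets you there with four litres. Purify on nickel resin, elute with 250 to 300 mM imidazole and desalt promptly into buffer with 300 mM NaCl and glycerol.

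If it stays insoluble, try a cleavable MBP or SUMO fusion, or GroEL/ES co-expression if you would rather avoid recloning. Refolding is the last resort: dissolve washed inclusion bodies in 8 M urea, purify, and dialyse stepwise at about 0.1 mg/mL with 0.4 M arginine.

Check activity before scaling up, using a matched buffer control because salt strongly affects lysis rates. If the protein is soluble but inactive, try 1 mM calcium or 10 to 50 µM zinc, depending on its catalytic domain.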